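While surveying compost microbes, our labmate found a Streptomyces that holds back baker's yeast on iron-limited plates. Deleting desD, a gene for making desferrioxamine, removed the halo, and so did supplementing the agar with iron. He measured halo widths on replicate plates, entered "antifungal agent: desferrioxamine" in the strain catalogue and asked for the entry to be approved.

The entry goes beyond the data. Disabling a siderophore pathway can also remove other products that rely on it, and iron turns off that same pathway. Both observations would look identical if a second compound were stopping the yeast. Evidence for this is limited and comes from Pseudomonas, so his strain needs a direct check.

He should first measure which desferrioxamines the strain releases and how much. He should then test them, pure by HPLC, across that range against the same yeast on the same agar, beside iron-loaded and solvent controls. A halo that appears only at a large excess would not explain his plates.

He should also grow the strain in other iron-limited media and compare the extracts on a single agar. An inactive extract full of desferrioxamine would count against his assignment. Fractionating parent and mutant cultures, including the cells, will show where the activity travels.

Approve the name if natural levels reproduce the halo and the activity follows desferrioxamine. Meanwhile, the entry should read, "Inhibition requires desD and low iron. The agent is unknown."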